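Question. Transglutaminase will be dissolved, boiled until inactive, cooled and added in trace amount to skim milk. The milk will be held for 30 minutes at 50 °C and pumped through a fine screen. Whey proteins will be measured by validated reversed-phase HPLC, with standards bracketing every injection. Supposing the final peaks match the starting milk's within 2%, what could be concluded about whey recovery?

Model answer. Detector drift is the obvious worry, but the bracketing standards account for it. A subtler issue is trusting retention time after adding an enzyme, since newly made species can fill the gap left by lost ones. Active transglutaminase can leave whey peaks undiminished, or larger, while monomers decline, probably because cross-linked products co-elute. Such milk requires confirmation by an unrelated separation.

That masking depends on the enzyme making products. This preparation is inactivated before it meets the milk, so it makes none, and the peaks keep their ordinary meaning. Calculate recovery directly as final area divided by starting area, and conclude that it is complete within the method's precision.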